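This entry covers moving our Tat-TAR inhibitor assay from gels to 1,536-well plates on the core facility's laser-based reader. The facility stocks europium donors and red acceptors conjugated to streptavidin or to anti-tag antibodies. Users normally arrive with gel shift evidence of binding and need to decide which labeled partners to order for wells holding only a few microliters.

1. Start with N-terminally FLAG-tagged peptide, europium anti-FLAG and a short 5′-Cy5 hairpin. Small wells make bright streptavidin reagents tempting, but their signal can be mostly nonspecific, whichever partner carries biotin and whichever fluorophore streptavidin carries. Longer RNA can also add nonspecific signal.
2. Substitute labeled bulge-deleted RNA and tagged arginine-substituted peptide in turn. The 665/615 nm ratio should approach the no-peptide value, because specific binding needs both sites.
3. Add each unlabeled partner in excess. Wild type should compete and mutants should not. A signal that resists competitor will hide inhibitors on any reader.
4. Change the tag or RNA length if either test fails, because more gain cannot restore specificity. Experience here is limited to one pair and buffer, so streptavidin is acceptable if it passes.
5. Only then cross-titrate the partners around 50 nM. Titrate antibody separately around 2.5 nM, because an excess reduces signal.
6. Require Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| above 0.5 between uninhibited and competitor wells, because that is the window available to an inhibitor.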